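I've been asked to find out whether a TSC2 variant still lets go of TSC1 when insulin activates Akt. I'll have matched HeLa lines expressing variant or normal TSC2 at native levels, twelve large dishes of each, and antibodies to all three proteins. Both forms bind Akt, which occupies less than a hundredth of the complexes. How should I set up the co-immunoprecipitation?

Before choosing beads, I should ask how much of what I collect could actually differ. If the responsive portion is tiny, everything else will drag the comparison toward equality.

Microbiologists meet this when they dissolve the stain from a whole biofilm well. A thick ring at the air surface can make two strains' totals match even though their bottom films respond differently.

Grabbing TSC2 is tempting, since it carries the variant, but it would give me the whole well. Halving TSC1 in the Akt-bound hundredth changes the total by just 0.5%. Both lines would appear unresponsive, and I could miss a complete defect.

I'll therefore make Akt the bait and read the subunit ratio in its eluate. I'll starve both lines for 24 hours, give half the dishes 1 μM insulin for 15 minutes, and precipitate milligrams of lysate with pan-Akt, alongside IgG. Then I'll blot for Akt, TSC2 and TSC1.

Normal cells should show falling TSC1/TSC2 at steady TSC2/Akt. I can't predict the variant, but if it resists remodelling, its TSC1/TSC2 should hold. If its two subunits fall together, I'll score that as reduced binding to Akt.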